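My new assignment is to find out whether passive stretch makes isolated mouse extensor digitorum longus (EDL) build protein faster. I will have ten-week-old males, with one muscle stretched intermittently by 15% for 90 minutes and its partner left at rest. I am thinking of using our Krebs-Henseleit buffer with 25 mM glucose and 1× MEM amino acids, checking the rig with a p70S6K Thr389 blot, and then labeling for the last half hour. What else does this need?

A quick run could have me reporting that stretch cannot raise synthesis, with a good blot to back me up. In that buffer, supplements included, stretched EDL activates mTOR but shows no detectable gain in synthesis. In high-glucose DMEM both go up, though nobody knows why the media differ. Since Thr389 responds either way, it cannot vouch for my bath. I will put both muscles in high-glucose DMEM at 37 °C under 95% O₂ and 5% CO₂, renew it every 30 minutes, and compare their ³H-phenylalanine incorporation from minute 60 to 90.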